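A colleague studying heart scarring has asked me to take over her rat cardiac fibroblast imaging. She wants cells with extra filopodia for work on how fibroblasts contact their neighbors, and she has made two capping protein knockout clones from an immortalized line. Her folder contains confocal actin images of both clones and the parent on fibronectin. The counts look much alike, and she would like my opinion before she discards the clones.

Before she throws anything out, I need to see these cells where they can barely hold on. Mouse fibroblasts missing capping protein can load up with stress fibers and focal adhesions on fibronectin and reveal their extra filopodia only under weaker adhesion. Perhaps spreading pulls the membrane too taut, though that is unproven. Masking doesn't occur in every cell type, so for rat heart cells I'll have to find out.

My real tests will be untreated coverslips and ones given 0.01% poly-L-lysine for 30 minutes, then rinsed in water. I'll run fibronectin beside them, at 20 µg/mL for an hour. Both clones and the parent go sparsely onto everything, making nine conditions. Without the parent on each, I could mistake an ordinary response to glass for a knockout effect.

Glass won't necessarily stay weakly adhesive as serum proteins and secreted matrix settle on it. I'll stick to one serum level and look at 3, 6 and 18 hours, picking the earliest point when all three lines are attached and the parent has finished spreading. Those times and my poly-L-lysine treatment are only first guesses.

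Loose cells are easily lost, so I'll ease in prewarmed 4% paraformaldehyde and leave it for 20 minutes. Then I'll stain with phalloidin and project confocal stacks to catch filopodia pointing upward. The clones could be much brighter, so I must watch for saturated pixels.

For number per cell and length from edge to tip, I'll work out clone minus parent on each surface and see whether that gap widens as adhesion weakens. I can't predict by how much. Vinculin staining will tell me whether the smooth cells on fibronectin have the oversized adhesions that fit masking. I also need movies on both weak surfaces, in case the spikes are just retraction fibers.

She'll get an answer for each substrate, and until then the clones stay.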